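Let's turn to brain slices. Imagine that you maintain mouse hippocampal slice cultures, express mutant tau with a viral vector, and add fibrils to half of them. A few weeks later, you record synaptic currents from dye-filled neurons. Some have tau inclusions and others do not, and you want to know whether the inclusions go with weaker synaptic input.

Which cells are your controls? You might extract, stain with AT8 and pick the dark ones. Yet in seeded P301S transgenic neurons, extraction can wash out widespread staining that seeding induced. If half your controls are equally impaired, your measured effect halves.

Now, does that apply to your slices? The evidence is slim, and labs get different results. Viral overexpression can make AT8 bright by itself, and unseeded slices can contain diffuse phospho-tau. So test it. Fix seeded and unseeded slices in 4% paraformaldehyde, keeping detergent out until fixation is finished, and stain for AT8 and a neuronal marker.

If AT8 tells them apart, skip extraction and give cells with above-baseline staining but no inclusion their own early-pathology class. If it cannot, use MC1, pFTAA or extraction, and score only whether inclusions are present. Score blind in both cases.

Then ask whether your negative neighbours have currents like those in unseeded tau-expressing slices. If their currents are weaker, you may have missed pathology, or the network may be affecting them.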